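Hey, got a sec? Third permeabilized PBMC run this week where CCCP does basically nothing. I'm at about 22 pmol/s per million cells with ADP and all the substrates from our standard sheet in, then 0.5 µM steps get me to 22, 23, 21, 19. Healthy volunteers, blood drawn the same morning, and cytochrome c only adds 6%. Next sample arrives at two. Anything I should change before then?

Probably not much. Your 22 is plausible, 6% with cytochrome c is fine, and permeabilized PBMCs often run near electron transfer capacity with ADP alone. The drop to 19 suggests the CCCP is active and you're overshooting.

Do check whether your sheet includes an acylcarnitine, though. Octanoylcarnitine at 0.5 mM can lower uncoupled flux in PBMCs, which could hide a small CCCP response. Too much palmitoylcarnitine can also inhibit respiration.

For two o'clock, I'd do this:

- If there's an acylcarnitine, leave it out of one chamber. If that chamber runs higher or responds to CCCP, measure capacity without it in future. Assess fat oxidation in the other chamber with ADP and 0.1 mM malate, titrating from around 25 µM for octanoylcarnitine or 5 µM for palmitoylcarnitine.
- If there isn't, give one chamber oligomycin (about 10 to 25 nM) after the substrates, then titrate CCCP. A climb from leak back to around 22 shows the uncoupler works. If flux stays down, make fresh CCCP.
- Use 0.25 µM steps in both, wait for each plateau, and stop once flux falls.

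Beforehand, wash the chambers and stoppers thoroughly with ethanol, then water, since leftover rotenone or antimycin also caps flux.

If you have spare cells, uncouple some intact with pyruvate afterwards. A maximum well above 23 points to the permeabilized assay, and I'd retitrate digitonin next. If nothing beats 23, take that as your capacity and report an OXPHOS to electron transfer ratio of about 0.96.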